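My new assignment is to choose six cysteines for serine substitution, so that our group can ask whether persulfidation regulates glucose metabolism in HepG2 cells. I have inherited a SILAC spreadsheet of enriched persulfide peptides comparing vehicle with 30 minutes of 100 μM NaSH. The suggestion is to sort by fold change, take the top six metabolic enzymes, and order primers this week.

Before ranking anything, I must establish that the treatment induced something. A half-hour of NaSH can leave practically no sites increased, yet sorting noise still produces a top six.

I will divide each ratio by the median for non-cysteine input peptides and plot the distribution. Stray hits around a flat center do not earn primers unless they survive multiple-testing correction. Then I will set up vehicle, NaSH, and Na₂S₄ side by side, giving the polysulfide at 200 μM for 30 minutes. It should push most sites up. If nothing moves, the assay needs attention first.

Should only polysulfide work, I will use it to nominate sites from four label-swapped replicates, requiring three measurements, a rise of at least 1.3-fold, and p ≤ 0.05 on log ratios. Those mutants would test susceptible cysteines, which I could not call NaSH targets.

If the group cares about sulfide itself, I need a dose and time series in HepG2. Reports are mixed, and other cells can gain total persulfidation after 1 to 24 hours. Why they differ has not been tested.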